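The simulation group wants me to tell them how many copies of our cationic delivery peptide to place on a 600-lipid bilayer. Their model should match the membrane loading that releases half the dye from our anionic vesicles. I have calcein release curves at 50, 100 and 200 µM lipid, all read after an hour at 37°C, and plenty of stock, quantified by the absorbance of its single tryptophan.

The number they need is 600x, where x is bound peptide per lipid. I could take x from the slope of half-release dose against lipid concentration, but even a perfect line gives only apparent binding. The associated partition coefficient can be severalfold above the fluorescence value, so I could overcrowd their bilayer. Evidence for that gap is narrow, which means I should measure it for our peptide.

I will recreate each half-release condition without dye, keeping buffer, temperature and timing. With stirring and 280 nm excitation, I will collect emission spectra and subtract vesicle blanks. A known peptide solution in buffer supplies a log-normal reference band. Each sample then gets two log-normal bands, one locked to the reference position and width, the other fully adjustable for bound peptide.

Free peptide F is the reference concentration multiplied by the sample-to-reference ratio of free-band amplitudes. With total peptide P and lipid L, x = (P − F)/L. Since the coefficient can rise and fall with either concentration, I will send a separate copy number for each condition.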